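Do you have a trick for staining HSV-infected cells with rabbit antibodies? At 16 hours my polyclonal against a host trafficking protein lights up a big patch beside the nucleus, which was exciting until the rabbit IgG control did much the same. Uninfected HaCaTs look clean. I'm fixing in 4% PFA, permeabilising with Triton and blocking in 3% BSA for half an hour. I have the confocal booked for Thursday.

Block with human IgG. That patch is almost certainly the viral Fc receptor, gE/gI, which binds rabbit IgG and accumulates around the Golgi late in infection. BSA won't block it.

After permeabilising, block for an hour in your BSA plus 10% human serum or about 1 mg/ml pooled human IgG, and keep it in both antibody incubations. Purified human Fc fragment also works. Use an anti-rabbit secondary cross-adsorbed against human IgG, since pooled human material contains anti-HSV antibodies. Goat or donkey serum alone is unreliable here, and rabbit serum would be picked up by your secondary.

Before Thursday, stain spare infected coverslips with your polyclonal and concentration-matched rabbit IgG, each with and without the human block. Add a secondary-only coverslip, plus uninfected cells to confirm the real staining survives. You're ready when the infected IgG control is dark at the settings you use for the polyclonal.

If the patch persists, increase the human IgG and titrate the primary down, or switch to a mouse monoclonal, since gE/gI doesn't appreciably bind mouse IgG. Longer term, a tagged protein or gE-null virus would settle it.

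Your protein could still be in that patch, because HSV does rearrange trafficking compartments, so fix a few extra coverslips for a co-stain with a mouse Golgi marker.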